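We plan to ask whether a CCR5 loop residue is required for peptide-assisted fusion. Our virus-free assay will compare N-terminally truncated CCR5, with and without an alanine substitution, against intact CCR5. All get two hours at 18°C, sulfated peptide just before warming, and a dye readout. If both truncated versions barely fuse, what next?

Your altered receptors are inheriting their parent's conditions, and a shifted optimum can pass for lost function. Likewise, bacterial mutants can seem unprotected by indole against an antibiotic when they merely need a different indole dose.

Here the inherited setting is the 18°C hold. It probably suppresses both truncated versions, hiding any contribution from your residue.

Engagement of truncated CCR5 appears to be slow and peptide-dependent, so add 200 μM peptide when the cells meet. Hold for two hours at the warmest temperature that prevents fusion, then warm to 37°C for two hours without washing. Expect about 27°C for the unsubstituted truncation, reserve 18°C for intact CCR5, and determine the mutant's temperature separately before calling the residue essential.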